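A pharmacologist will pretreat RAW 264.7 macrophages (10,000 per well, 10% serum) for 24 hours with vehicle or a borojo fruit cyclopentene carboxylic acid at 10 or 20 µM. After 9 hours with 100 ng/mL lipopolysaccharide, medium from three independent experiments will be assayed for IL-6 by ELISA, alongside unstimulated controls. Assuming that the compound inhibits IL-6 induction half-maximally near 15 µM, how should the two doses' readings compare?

The cells spend 33 hours with the compound, and an ELISA measures total IL-6 per well, so cell loss would also lower the reading. To distort this comparison, however, the compound would have to kill a substantial fraction of the cells at only 10–20 µM in 10% serum. Nothing described suggests that of a small carboxylic acid, and inhibition of IL-6 induction is already given. Any toxicity would also tend to lower the higher dose's reading further, preserving the order.

The two doses lie on either side of the half-maximal concentration. Assuming a Hill slope of one and complete inhibition at saturation, the fraction of the response remaining is 15/(15 + dose). After subtracting the unstimulated background, 10 µM should give roughly 60% of the IL-6 seen with vehicle plus lipopolysaccharide, and 20 µM roughly 43%. A steeper curve would widen that gap.

The 20 µM reading should thus be about 30% lower than the 10 µM reading, with both below the stimulated vehicle control and well above unstimulated cells.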